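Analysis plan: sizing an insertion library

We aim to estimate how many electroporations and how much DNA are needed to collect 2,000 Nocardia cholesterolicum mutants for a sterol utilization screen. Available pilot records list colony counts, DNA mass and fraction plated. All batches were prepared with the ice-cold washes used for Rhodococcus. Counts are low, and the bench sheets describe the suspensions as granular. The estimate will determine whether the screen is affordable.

Low counts from granular suspensions can arise when cold washing clumps the cells, probably shielding them from DNA. Extrapolating from such batches could greatly overstate the library's cost. Before budgeting, we will divide independent cultures between cold and room-temperature washes, equalize density and final chilling, and examine dispersion microscopically. Efficiency will be colonies / (µg DNA × fraction plated). Dividing 2,000 by the better preparation's efficiency gives the DNA required, and dividing that by micrograms per pulse gives the electroporations. We will assume no fixed improvement, because existing evidence is thin.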